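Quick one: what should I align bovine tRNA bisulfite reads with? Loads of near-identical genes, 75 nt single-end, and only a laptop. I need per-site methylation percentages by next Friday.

Use Bowtie2 through Bismark, against a small, collapsed tRNA reference. That will run comfortably on a laptop.

- Download the high-confidence Bos taurus mature sequences from GtRNAdb, since the cow genome is full of tRNA-derived repeats. Convert U to T, check introns are removed, append CCA, and add mitochondrial tRNAs and any spike-in.
- Merge sequences that are identical after C-to-T conversion, because Bismark discards ambiguous reads. If many still drop out, cluster at about 95% identity and report by family. Flag positions where members differ by C versus T. The T members can dilute a real signal or create a false one, since TGIRT often reads acp3U around position 20 as C. Leave mixed sites there uncalled unless retention holds in reads assigned to C-encoding members by other positions.
- Trim with cutadapt, keeping reads of at least 25 nt, and pad the references with a few Ns at each end.
- Start with the default directional mode and --score_min L,0,-0.4 to tolerate modification-induced mismatches. Check strand orientation on 100,000 reads first, and reverse-complement them if they are antisense.
- Run bismark_methylation_extractor with --bedGraph and --CX, otherwise the coverage file reports only CpGs. Deduplicate only if you have UMIs.

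Report C/(C+T) at sites with at least 50 reads. As a check, C38 in tRNA-Asp and many sites at 48-50 should be high, with most other Cs below 1-2%.

If ambiguous reads remain a nuisance, meRanTK is designed for RNA bisulfite data and can use the same reference.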